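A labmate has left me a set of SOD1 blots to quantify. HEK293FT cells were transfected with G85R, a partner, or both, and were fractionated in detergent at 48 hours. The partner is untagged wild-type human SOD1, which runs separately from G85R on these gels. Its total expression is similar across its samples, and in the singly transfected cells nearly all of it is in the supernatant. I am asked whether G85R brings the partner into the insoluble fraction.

The usual approach is to read partner in the pellet as a response to the mutant, and it fails when the partner pellets unaided. That happens with the engineered monomer F50E/G51E. Despite nearly native folding after purification, the untagged protein reaches roughly A4V levels of insolubility after two days of overexpression in these cells. Its human fluorescent fusions look soluble, so microscopy gives no warning.

My partner, however, is wild type, and it stays in the supernatant when expressed alone. That observation comes from the same construct, cells, harvest and extraction, at a similar expression level. The problem is absent, so I can analyze these blots in the ordinary way.

First, I will choose exposures in which the bands are not saturated and identify the partner and G85R bands from the single transfections.

Second, I will measure the partner band in each pellet and supernatant, remove the local blot background, and account for the proportion of each fraction loaded.

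Third, I will divide pellet signal by supernatant signal to obtain the partner's aggregation index in every sample.

Fourth, I will do the same for G85R to see how strongly it aggregated in the co-transfected cells.

Fifth, I will compare the partner's index with and without G85R, keeping independent transfections as separate replicates. A consistent rise above its low baseline means that G85R shifts it into the insoluble fraction. If there is no rise, I will report no detectable shift at 48 hours.

I have no reason to screen new constructs or reduce expression before answering. My summary will give the indices and state the conclusion in terms of detergent insolubility under transient overexpression, which is what I was asked about and what these blots measure.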